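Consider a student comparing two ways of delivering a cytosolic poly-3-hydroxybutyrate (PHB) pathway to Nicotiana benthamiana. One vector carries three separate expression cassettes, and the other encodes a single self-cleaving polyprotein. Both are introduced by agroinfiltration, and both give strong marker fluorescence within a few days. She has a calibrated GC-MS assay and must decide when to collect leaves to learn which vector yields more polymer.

Product can lag far behind expression. Although markers peak three to five days after infiltration, cytosolic PHB may then be too scarce to detect, making functional vectors appear dead. Fear of toxicity is therefore a poor reason to sample early. The student should give the same leaf areas, including controls, a second infiltration on day 5 and harvest on day 13. She should compare vectors only once her reference clears background and the quantification limit. These dates are practical rather than optimised, and shortening them requires a pilot showing measurable polymer sooner.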